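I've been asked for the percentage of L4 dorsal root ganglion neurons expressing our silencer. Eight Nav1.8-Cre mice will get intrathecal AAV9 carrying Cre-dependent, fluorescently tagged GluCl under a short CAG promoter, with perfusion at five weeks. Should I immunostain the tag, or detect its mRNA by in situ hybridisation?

Either way, I'll be turning brightness into a yes or no for each cell. That works while the two groups stand apart. When the target is scarce, real positives merge with background and the cutoff decides the answer.

My antibody target would be a tag fused to a membrane channel, which probably accumulates less than soluble GFP. Delivered this way, GluCl can be too faint per neuron to score even after staining. The evidence is only qualitative, but I'd probably understate our coverage.

So I'll choose hybridisation, which doesn't depend on protein abundance. I'll run RNAscope with an eGFP probe, confirmed to match our tags, and a neuronal costain. At fixed imaging settings, a positive must exceed the mean plus two standard deviations of matching negative-probe sections. I'll score at least 300 neurons per mouse, and give Cre-negative littermates the same viruses to measure leak.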